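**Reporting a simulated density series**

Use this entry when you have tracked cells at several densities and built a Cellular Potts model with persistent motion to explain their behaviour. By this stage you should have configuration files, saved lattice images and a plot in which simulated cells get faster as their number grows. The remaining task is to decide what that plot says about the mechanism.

1. Rerun every density with connectivity enforced and nothing else changed. Otherwise, cells may shatter and travel through neighbours, making a slowdown look like acceleration.
2. Count pieces per cell in both versions, allowing for periodic edges, because trajectories conceal breakage.
3. Recheck solitary migration and retune if required, because the constraint blocks some moves.
4. Plot persistence time too, since speed increasing alone is a warning sign.
5. Interpret only acceleration that survives in unbroken cells, because any that vanishes with the breakage is probably artificial.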